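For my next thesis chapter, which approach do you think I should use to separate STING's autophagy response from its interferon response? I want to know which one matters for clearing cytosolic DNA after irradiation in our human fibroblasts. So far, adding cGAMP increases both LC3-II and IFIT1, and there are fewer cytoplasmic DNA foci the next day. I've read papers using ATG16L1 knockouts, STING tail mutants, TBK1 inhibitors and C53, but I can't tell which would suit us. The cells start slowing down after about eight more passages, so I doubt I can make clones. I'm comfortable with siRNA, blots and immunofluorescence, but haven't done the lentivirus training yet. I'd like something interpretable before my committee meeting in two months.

I'd use siRNA against ATG16L1 to remove the autophagy arm and IRF3 to remove the interferon arm, alongside STING and non-targeting controls. That needs no clones or virus. Tail mutants require replacing endogenous STING, TBK1 inhibitors also affect autophagy, and C53 is itself an agonist, so it is only useful as supporting evidence.

Freeze plenty of cells now, then spend two weeks validating two siRNAs per gene at 10 to 20 nM for 72 hours. After cGAMP, ATG16L1 knockdown should reduce LC3-II and spare IFIT1, while IRF3 knockdown should do the reverse. If lipidation persists, add ATG7 siRNA. If IRF3 knockdown is weak, 1 µM ruxolitinib blocks interferon signalling, best checked with MX1 since IRF3 induces IFIT1 directly.

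Next, run three irradiation experiments with and without cGAMP, counting foci blind just before cGAMP and 24 hours later. Whichever knockdown removes the cGAMP effect identifies the arm that matters. Combine them if both effects are partial. ATG16L1 also supports basal autophagy, so compare each knockdown with its own baseline.

Fewer foci could also mean fewer are forming, because micronuclei need mitosis and STING can slow proliferation. Score micronuclei separately and record cell counts and EdU, so you can answer that when your committee asks.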